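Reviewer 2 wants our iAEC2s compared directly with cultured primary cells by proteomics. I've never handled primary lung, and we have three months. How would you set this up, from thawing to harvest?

I'd buy cryopreserved, purified AT2s from three donors, or get them from a collaborator, and grow both cell types in CK+DCI, with MRC5 feeders only for the primary cells. MRC5s can lower SFTPC in iAEC2s and push some into a KRT17+ transitional state within a week, exaggerating the differences. Order now and agree input with your proteomics core, aiming to pilot by week five and harvest by week nine.

1. Expand the MRC5s first, and practice harvesting with iAEC2s.

2. Thaw primary cells quickly, dilute slowly in medium with 10 µM Y-27632 and spin at 300 g for five minutes. Unpurified lung cells need HTII-280 enrichment.

3. Seed 5,000 AT2s with 50,000 MRC5s in 100 µL of 50% growth factor reduced Matrigel per 24-well insert, starting with 6 to 12 inserts per donor. About two weeks later, seed three iAEC2 differentiations feeder-free at 10,000 per insert, as they grow faster. Adjust this timing from your pilot to match confluence.

4. Feed from below every other day, dropping Y-27632 after three days. Harvest both together at about three weeks of primary culture, without passaging, and stain spare inserts for proSP-C and KRT17.

5. Release with 2 mg/mL dispase for 30 to 60 minutes, dissociate with TrypLE and sort live EPCAM+ cells, aiming for 100,000 per sample.

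6. Wash three times in protein-free PBS, since albumin and Matrigel mask cellular proteins. Snap-freeze and run everything in one randomized batch.

Tell the reviewer why feeders and culture time differ, and that both may contribute to protein differences. If yields are poor, use low-input DIA proteomics. Feeder-free SFFF medium is a good alternative if your supplier's cells are already established in it.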